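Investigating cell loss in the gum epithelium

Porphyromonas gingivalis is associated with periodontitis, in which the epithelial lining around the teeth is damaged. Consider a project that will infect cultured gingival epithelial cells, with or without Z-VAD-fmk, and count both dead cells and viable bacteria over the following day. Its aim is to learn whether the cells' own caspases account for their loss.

Describe any death that the inhibitor prevents as "Z-VAD-fmk-sensitive", and reserve "caspase-dependent" for a requirement demonstrated by other means. A sensible first attempt is to infect caspase-deficient and control gingival cells in inhibitor-free medium and ask whether fewer deficient cells die. Finding activated caspases is insufficient, as the cells might die equally well without them.

The reason comes from another organism. Staphylococcus aureus secretes staphopain A, a protease that quickens the death of infected epithelial cells, and Z-VAD-fmk inhibits the isolated enzyme. Reading rescue as proof of a host pathway therefore risks overlooking a microbial target. Stable viable counts give no assurance, since a protease can affect killing without affecting bacterial numbers.

P. gingivalis has cysteine proteases of its own, including the gingipains. The staphylococcal example does not show that the drug acts on them during infection, but it gives good reason to allow for that. For the gingival project, use the inhibitor as a preliminary screen and let the deficient cells decide whether caspases enter the explanation.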